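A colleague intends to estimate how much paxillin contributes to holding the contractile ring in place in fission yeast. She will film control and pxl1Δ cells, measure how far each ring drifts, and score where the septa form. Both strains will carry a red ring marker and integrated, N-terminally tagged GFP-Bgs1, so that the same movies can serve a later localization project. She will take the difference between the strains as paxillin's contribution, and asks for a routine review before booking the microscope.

Measure paxillin's contribution in strains with untagged Bgs1, and reserve the GFP strains for the localization project. The fusion partly rescues both the sliding and the septation defects of pxl1Δ. Some rings still slide, so her movies would look convincing while showing a softened phenotype. Subtracting a control with the same tag cannot restore drift that the mutant no longer shows.

If the primary septum made by Bgs1 helps hold the ring, as seems likely, her label sits on a protein involved in the very process she is measuring. The revised plan is as follows.

First, assemble wild type and pxl1Δ, each with and without GFP-Bgs1, in several independent isolates. Include untagged cells with no ring marker, since other fusions can distort the result too. Cdc15-GFP, for example, worsens septum misplacement when pxl1 is repressed.

Second, stain early log-phase cultures with 50 μg/ml Calcofluor White. Measure cell length L and the distance d between the septum and the closer tip, and compute 100 × (L/2 − d)/L. Give the share of septa exceeding 10%, which should be around one in three for the untagged deletion and near zero for wild type. Keep separate counts of cells with one septum and with several.

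Third, use the same stain to check her red marker before paying for movies. Accept it for offset and septation if the difference between mutant and wild type agrees with and without the marker, within a narrow confidence interval.

Fourth, film cells with unmodified Bgs1. One workable arrangement is Rlc1-RFP plus the spindle marker GFP-Atb2, imaged every three minutes at 28°C with 5 μg/ml Calcofluor White. Follow each ring until its septum appears, which is when sliding stops.

I would approve the booking once those strains are ready, with the estimate drawn from the untagged Bgs1 comparison.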